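Revealing IFN-γ capacity in intestinal RORγt+ γδ T cells

When you stain mouse small intestinal lamina propria cells for cytokines, a negative result after standard stimulation is unsafe evidence that RORγt+ γδ T cells cannot make IFN-γ. These cells make negligible IFN-γ with PMA/ionomycin or anti-CD3 alone, yet produce it when IL-23 precedes PMA/ionomycin. IL-12, the classic IFN-γ inducer, reveals fewer producers under the conditions below. The difference lies mainly in cells making both IL-17 and IFN-γ, while IFN-γ+IL-17A− frequencies are similar with either cytokine.

Prepare lamina propria lymphocytes in supplemented RPMI 1640 with 10% FBS. Add IL-23 at 40 ng/ml for 3 hours, then PMA at 50 ng/ml, ionomycin at 750 ng/ml and monensin (GolgiStop, 1 μl/ml) for another 3.5 hours. This schedule is workable, though not a proven optimum. Stain for viability and surface markers, then RORγt, IFN-γ and IL-17A. Gate live single CD45+CD3+TCRγδ+RORγt+ cells lacking CD4, CD8, CD19 and TCRβ, and count IFN-γ+ cells with and without IL-17A. IL-23 also raises IL-17A and IL-17F, so report the profile as capacity under this stimulus.

The IFN-γ response requires Tbet. Why IL-23 outperforms IL-12 is untested. One possible explanation is that these cells gain Tbet while keeping their type 3 identity, including the IL-23 receptor. Alternatively, IL-23 may act through neighboring cells, or IL-12 may be limited by dose, short exposure or lack of IL-18. The recipe works in mixed suspensions whichever explanation is right.

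If your system differs or the stain stays negative, split one preparation into wells primed with nothing, IL-23 at 40 ng/ml, IL-12 at 20 ng/ml or a higher IL-12 dose, then add PMA, ionomycin and monensin to all. Keep IL-23 if it wins, treat the ranking as dose dependent if more IL-12 closes the gap, and check viability, cytokine activity and Tbet if every well fails.

The ranking holds for IL-23 at 40 ng/ml against IL-12 at 20 ng/ml on this schedule, in mixed small intestinal suspensions from uninfected mice. It is untested in purified, colonic, lymph node, neonatal, RORγt− or human cells and in infected tissue, so treat IL-23 as a starting candidate there. For detecting only IL-17A and IL-17F in the small intestinal cells, 3 hours on plate-bound anti-CD3 (5 μg/ml) with monensin is sufficient.

To measure IFN-γ capacity in mouse small intestinal RORγt+ γδ T cells, default to priming with IL-23 for 3 hours before adding PMA, ionomycin and monensin.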